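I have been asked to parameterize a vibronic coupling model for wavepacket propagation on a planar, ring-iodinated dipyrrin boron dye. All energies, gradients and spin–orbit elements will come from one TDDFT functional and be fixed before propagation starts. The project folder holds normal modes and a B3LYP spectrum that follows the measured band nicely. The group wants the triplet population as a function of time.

My model can only transfer population through couplings I put in, and the low ππ* states barely couple to each other. Their strong partners are high iodine lone-pair nπ* states, whose charge-transfer character lets B3LYP drop them by over 1 eV despite that nice spectrum. Mixing goes roughly as (coupling/gap)², so I would be building in an exaggeration. I will locate the nπ* and C–I σ* states with ADC(2), match them by orbitals across functionals, and discard functionals that badly underestimate them. Then those states go into my Hamiltonian.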